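# Choosing the dose for an attenuated mutant in immunodeficient mice

To test whether a bacterial gene counters adaptive immunity, people usually give normal and SCID mice the same dose and read equal mutant and parent burdens in SCID mice as a yes. But a dose that exposes a defect in normal mice can hide it in SCID mice. *Borrelia burgdorferi* lacking the adhesins DbpA and DbpB matches its parent in SCID mice at roughly 10^4 organisms, yet falls behind at roughly 10^3, although the evidence for this dose effect is anecdotal.

In normal mice, 10^4 organisms separate these strains clearly. The mutant is about 60-fold lower at the inoculation site by day 3, and remains far lower there and in the bladder and ear on day 28. The adhesin also matters without adaptive immunity. In SCID mice given 10^3 organisms, restoring functional DbpA improves colonization on day 28, whereas a non-binding version does not.

One guess is that a higher dose lets a poor colonizer catch up as burdens near a ceiling, but adaptive immunity may also really help eliminate the weakened mutant. These steps are useful in either case.

1. **Titrate in the immunodeficient host by default.** Before the main experiment, give small groups the parent or mutant at the usual dose and a tenfold lower one. For intradermal *B. burgdorferi*, start near 10^4 and 10^3 and compare burdens on day 28. A dose is working if the parent infects reliably and the mutant's burden is clearly lower.

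2. **To find when the defect arises, start with an early sample.** In normal mice, measure inoculation-site burden on day 3, then antibodies to an antigen both strains make in a group kept to day 28. The sampling is working if the parent is readily detected early and induces antibodies later. An early mutant deficit with no later antibodies fits a failure to establish, without excluding a later role for adaptive immunity.

3. **To quantify the immune contribution, match doses after the pilot.** Lowering only the SCID dose confounds host with dose, so run both hosts at the same doses and test the strain-by-host interaction. This takes more animals, and how well it resolves the contribution here isn't established.

Masking is known for one mutant injected intradermally into young C3H-background mice. Whether it extends to other mutants, pathogens, hosts or tick transmission isn't established, so pilot those too.

Let the pilot decide. If the strains separate at both doses, keep the usual matched dose. If they separate only at the lower dose, use that one. If they separate at neither, move closer to the parent's infectious threshold before concluding that the gene mainly counters adaptive immunity.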